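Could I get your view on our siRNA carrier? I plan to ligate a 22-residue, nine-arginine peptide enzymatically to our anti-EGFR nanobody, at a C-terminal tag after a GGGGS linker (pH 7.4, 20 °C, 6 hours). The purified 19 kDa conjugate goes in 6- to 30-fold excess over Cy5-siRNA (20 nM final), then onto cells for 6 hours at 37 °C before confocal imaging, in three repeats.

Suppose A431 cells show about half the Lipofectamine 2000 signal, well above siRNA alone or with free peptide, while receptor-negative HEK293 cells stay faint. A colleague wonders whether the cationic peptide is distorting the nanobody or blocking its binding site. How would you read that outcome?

I'd read that as a working conjugate carrying siRNA to cells in a way consistent with EGFR targeting. I did wonder about the peptide spoiling the nanobody, but that doesn't hold up against the design or that outcome.

For it to matter, the peptide would have to unfold the domain or sit across its binding loops. A nanobody's C-terminus is at the opposite end from those loops, which is why tags and cargo usually go there, and you have a flexible linker as well. Enzymatic ligation puts the peptide at that one site, so nothing in the binding surface gets modified. Six hours at pH 7.4 and 20 °C is gentle for such a stable fold. Could the arginines reach back and stick? They might make passing contacts, but a floppy tail is a poor competitor for a tight, specific interaction, and in the complexes you are imaging, much of its charge is occupied with RNA.

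Then I think about what lost binding would look like. You'd essentially have an arginine peptide attached to an inert protein, so I'd expect uptake resembling the free peptide control, with little preference between cell lines. Instead, the EGFR-rich A431 cells are well above that control and HEK293 cells stay faint. That is the pattern expected when the nanobody is doing its job. A small change in affinity could go unnoticed, but it wouldn't alter that conclusion.

So I'd go ahead with the construct as designed, and report selective delivery to A431 cells at 20 nM siRNA, reaching about half the Cy5 signal of Lipofectamine 2000 after six hours. That's a respectable uptake result for a small targeted carrier.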